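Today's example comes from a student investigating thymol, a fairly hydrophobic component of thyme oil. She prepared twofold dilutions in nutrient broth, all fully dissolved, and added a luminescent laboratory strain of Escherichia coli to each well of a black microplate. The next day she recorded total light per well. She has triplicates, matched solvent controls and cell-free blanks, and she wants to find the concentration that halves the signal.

Can she take a half-dimmed well at face value? Think about when we cannot. If you pour a reporter in agar over an antibiotic-producing colony, a poorly diffusing compound may never reach the wall. Survivors glow there, the reader adds up their light, and you overlook a real producer. A living colony can also dim the reporter just by competing with it. In that kind of screen, we add the reporter in broth, wait 24 to 48 hours, and accept only wells at instrument background.

Now look at what her wells contain. The compound is already dissolved in the liquid around the reporter cells, and no second organism is present. There is no sheltered rim and no competitor, so the ordinary dose-response analysis is right.

For each well, she calculates percent signal as 100 × (well − blank mean)/(solvent control mean − blank mean). She plots that against log concentration, fits a sigmoid curve, and reads off where it crosses 50%. She reports this as inhibition of light output, since dimming alone does not establish killing.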